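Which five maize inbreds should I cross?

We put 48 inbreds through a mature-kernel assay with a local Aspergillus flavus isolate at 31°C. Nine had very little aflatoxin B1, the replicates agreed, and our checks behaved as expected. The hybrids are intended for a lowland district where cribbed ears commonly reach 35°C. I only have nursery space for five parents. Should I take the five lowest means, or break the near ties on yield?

Best answer: Numbers like yours arise from two living things, a fungus making toxin and a kernel resisting it, and each responds to temperature in its own way. Because 31°C suits the fungus, it looks like the hardest test. Yet at 35°C the fungus remains productive while the kernel's resistance can fail, leaving an apparently excellent inbred as contaminated as your susceptible check. Retest all nine hot before dropping any.

1. Run intact, viable kernels at 31°C and 35°C side by side. Include both checks and killed kernels at each temperature.
2. Keep everything else equal. Use 10 g per flask at 25% moisture, gas-permeable stoppers, your local isolate and five days of incubation. Do two runs with at least three replicates each.
3. Record both toxin and sporulation, since one is a poor guide to the other.
4. Fit entry, temperature and their interaction to the logged values, and compare inbreds within each temperature.
5. Score each inbred by its highest mean toxin level and prefer the lowest scores. If none holds up hot, look for new material.
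6. Assay the finalists separately with a shallow cut over the embryo, because damage can also erase resistance.

Your checks should differ at 31°C. Don't throw out the hot run if they come together there, as that may be the very failure you are looking for. Toxin that climbs with heat in living kernels but not in dead ones suggests weakened resistance, whereas little toxin even in dead ones suggests a suppressed fungus. Autoclaving can harm wax and cuticle, so this comparison cannot single out the embryo.

The heat effect is documented in very little germplasm, so only your retest will tell you which of the nine are affected. You will still need field trials for preharvest resistance.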